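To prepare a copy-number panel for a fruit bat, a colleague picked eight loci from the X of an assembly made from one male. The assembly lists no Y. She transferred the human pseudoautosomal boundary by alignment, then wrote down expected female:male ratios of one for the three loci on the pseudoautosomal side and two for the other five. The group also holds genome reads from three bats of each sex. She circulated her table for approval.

The table could predict a ratio of one or two where the true value is zero. This bat's Y was sequenced along with everything else, and long stretches may have been joined to the assembled X or an autosome. A human boundary cannot reveal that, and blank female wells would look like failed reactions.

She should rebuild the predictions from the reads. After scaling each bat to its autosomal coverage, she should divide mean female by mean male depth in windows along all chromosomes, retaining positions without reads. The ratio around each locus is what counts, as the whole X can still average two.

A ratio near two predicts that females amplify one cycle earlier. A ratio near one predicts no difference. Anything below about 0.3, consistently across the animals, is candidate Y and predicts no specific female product. Some true Y scores higher, so ambiguous loci should stay unclassified.

Before approval, she should test the candidates by PCR in both sexes and remove confirmed male-specific loci from the X panel.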